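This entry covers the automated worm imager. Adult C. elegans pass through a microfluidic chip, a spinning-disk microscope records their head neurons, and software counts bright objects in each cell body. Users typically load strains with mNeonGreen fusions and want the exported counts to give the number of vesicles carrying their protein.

1. Load an mNeonGreen-only strain matched for promoter, expression, neurons and age. Though monomeric in vitro, this tag can form largely immobile foci that software will count.
2. Keep that control for single-copy or retagged strains. Foci are strongest with overexpression, but lowering dose or switching termini may preserve them.
3. Run a monomeric EYFP (A206K) fusion at similar, near-native expression, because that tag alone stays diffuse.
4. Accept objects that survive the swap, are absent from controls, and match a vesicle marker. Published evidence is sparse, so verify each strain.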